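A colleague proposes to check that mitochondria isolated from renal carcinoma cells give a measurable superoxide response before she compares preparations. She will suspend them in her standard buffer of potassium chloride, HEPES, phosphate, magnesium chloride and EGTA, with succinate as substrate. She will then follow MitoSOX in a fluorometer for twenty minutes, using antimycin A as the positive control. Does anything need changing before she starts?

The plan is sound. A renal carcinoma source, MitoSOX and antimycin do bring a problem with intact cells to mind. In some of these lines, rotenone plus antimycin A for 4–6 hours yields very little extra fluorescence in glucose-containing medium, but a great deal in glucose-free medium. Labs have not all found the same thing, so anyone treating whole cells that way should compare inhibitors with vehicle in both media.

She, however, is using isolated mitochondria supplied with succinate. Her buffer contains no glucose, so there is nothing to withdraw and no reason to add a second buffer condition. The usual procedure applies.

1. Keep the fresh mitochondria on ice, measure their protein concentration and use them within a few hours, because their function declines with storage.
2. Put equal amounts of mitochondrial protein into warmed assay buffer, with the same succinate and MitoSOX concentrations in every sample. Protect the dye from light.
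3. Record a short baseline, keeping the temperature and instrument settings constant across samples.
4. Add antimycin A at the lab's usual concentration for isolated mitochondria, and give a paired sample the same volume of solvent. Antimycin blocks complex III and promotes superoxide formation there.
5. Run blanks without mitochondria, both with and without antimycin, to reveal any fluorescence or dye oxidation from the reagents themselves.
6. Follow the signal for the planned twenty minutes. Take slopes from the linear portion, subtract the matching blank slope and normalize to protein.
7. Compare antimycin with solvent within each preparation, and repeat with independent isolations.

She should go ahead with her succinate buffer and antimycin control as proposed.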